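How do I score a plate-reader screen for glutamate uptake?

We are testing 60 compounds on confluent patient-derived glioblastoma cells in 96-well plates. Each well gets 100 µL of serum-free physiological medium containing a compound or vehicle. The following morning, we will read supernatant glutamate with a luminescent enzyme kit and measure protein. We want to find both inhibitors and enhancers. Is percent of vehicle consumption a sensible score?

Best answer: Scoring overnight consumption against vehicle is customary, but it could make active compounds look inert. Your wells start with around 100 µM glutamate, and cells like yours can remove it all within about 3 hours. A compound that halves uptake and one that doubles it would both leave an empty well by morning, so both would score 100 percent.

Not every lab sees clearance this fast, so run a vehicle pilot first. Harvest separate wells at 0, 0.5, 1, 2, 3, 6 and 24 hours, including medium-only controls. Find the period in which glutamate falls linearly and stays comfortably above the kit's floor, and place several screening time points inside it.

For each compound, subtract the medium-only drift and calculate uptake as the hourly fall in µM × 0.1 mL ÷ mg of protein. Express that rate, in nmol per hour per mg, as a percentage of vehicle. Enhancers will empty wells sooner, so if omitting the final point changes a slope, repeat with earlier readings or more medium.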